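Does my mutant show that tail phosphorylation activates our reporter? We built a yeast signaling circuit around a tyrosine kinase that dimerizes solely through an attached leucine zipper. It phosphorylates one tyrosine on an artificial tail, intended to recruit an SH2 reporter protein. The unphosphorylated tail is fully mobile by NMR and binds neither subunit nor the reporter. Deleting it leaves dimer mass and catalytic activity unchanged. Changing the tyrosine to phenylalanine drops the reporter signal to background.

The standard approach treats phenylalanine as permanently unphosphorylated tyrosine, and its weakness is that it also removes a hydroxyl that may have a job. That matters in oligomers such as Wzc, where the unmodified tail can bind an adjacent subunit. Substitution and phosphorylation can then break the same contact, so the direction has to come from kinase and phosphatase mutants with intact tails.

Your dimer is held by the zipper, however, and its unphosphorylated tail is free and dispensable for assembly. That weakness does not apply, so use the standard reading.

Grow several independent transformants of each construct under the same conditions, including a control without kinase. Subtract that control's signal after normalizing for cell density. Blot to confirm similar kinase abundance, and verify that the original tail is phosphorylated in yeast, using phosphatase inhibitors during extraction.

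If the mutant is present at normal levels and still gives only background, report that phosphorylation of this tyrosine is needed to activate the reporter. It will also make a good negative control for later circuits.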